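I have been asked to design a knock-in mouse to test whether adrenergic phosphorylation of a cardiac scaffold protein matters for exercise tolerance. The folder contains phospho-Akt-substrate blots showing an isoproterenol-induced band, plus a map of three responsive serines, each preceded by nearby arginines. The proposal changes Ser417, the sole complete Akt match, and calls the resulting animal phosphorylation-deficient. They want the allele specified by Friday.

Before choosing an allele, I need to know what removes the phosphorylation. The proposal treats the band as Ser417 alone, yet this antibody can pick up PKA-type sites without the −5 arginine. With three responsive basic sites, I expect S417A to keep a band. If that mouse exercised normally, we might dismiss phosphorylation while two sites remained available.

I'll check the map for gaps, then test wild type, all singles, the pairs and the triple in cultured cells, with and without isoproterenol. For each, I'll divide phospho-signal by recovered scaffold and express the rise over basal as a fraction of the wild-type rise. The precedent is slim and qualitative, so I won't guess those fractions.

Friday's specification will provisionally be the triple substitution, conditional on induction reaching background and the scaffold keeping its basal function. Putting serines back individually will tell me which ones the blot reports. I also want each site confirmed in heart tissue with mutant-validated, site-specific antibodies. Akt stays out of the project title until separate inhibitor experiments identify the kinase.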